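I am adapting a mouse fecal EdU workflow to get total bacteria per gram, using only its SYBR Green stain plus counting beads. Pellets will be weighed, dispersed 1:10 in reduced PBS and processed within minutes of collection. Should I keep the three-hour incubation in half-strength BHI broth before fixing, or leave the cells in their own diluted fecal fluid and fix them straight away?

Best answer: Losses during storage are the usual concern with counts, but your samples are fresh.

Leaving out broth does resemble a known trap. Cells in a sparse liquid may lack the materials for the activity being measured, so they read as inactive. With EdU, diluted fecal supernatant alone yields essentially no labeling, probably for that reason. Mixing it 1:1 with reduced BHI gives good labeling, though what it reports is replication potential.

But a shortage can only suppress a signal that cells have to work to produce. SYBR Green binds DNA that is already there, so your cells need make nothing.

Take the second route. Fix immediately in 40% ethanol, wash, stain, count against the beads, and correct for dilution and pellet mass. Skip the broth incubation, which would let cells multiply and distort the number you want.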